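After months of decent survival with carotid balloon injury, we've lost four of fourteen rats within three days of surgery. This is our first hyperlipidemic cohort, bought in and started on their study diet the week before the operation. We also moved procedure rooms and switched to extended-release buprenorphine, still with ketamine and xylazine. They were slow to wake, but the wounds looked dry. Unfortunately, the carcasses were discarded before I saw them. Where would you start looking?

I'd start with extended-release buprenorphine on top of ketamine/xylazine, since slow waking suggests prolonged respiratory depression. Pause surgery and review these with your vet:

1. Check doses and formulation. Switch to isoflurane at 1.5 to 2.5%, keeping analgesia, or reverse xylazine with atipamezole. Give oxygen and watch for bedding ingestion.
2. Check genotype and diet today. In ApoE knockouts, a Paigen diet (about 21% fat, 1.25% cholesterol, 0.5% cholic acid) can itself kill within two weeks, apparently through pulmonary edema. If that matches, return survivors to chow now. Tolerance varies between labs, so pilot a milder diet in unoperated knockouts for four weeks.
3. Check for chilling in the new room, and maintain 37°C body temperature until they're walking.

First-night deaths favor drugs or cold, while later ones raise diet or thrombosis. Sick unoperated rats would implicate the diet. Have future carcasses refrigerated and examined for wet lungs, stomach bedding and carotid clot.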